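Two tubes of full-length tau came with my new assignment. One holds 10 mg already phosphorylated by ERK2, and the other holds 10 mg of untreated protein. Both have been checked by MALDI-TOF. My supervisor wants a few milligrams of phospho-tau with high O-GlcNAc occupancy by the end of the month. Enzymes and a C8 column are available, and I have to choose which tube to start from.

I will take the untreated tube. The phosphorylated stock would save a step and accept somewhat more sugar, but I could not improve on that incomplete reaction by C8, which loses its ability to enrich O-GlcNAc once tau bears phosphates. With untreated tau I can run the transferase, select the heaviest fractions across the peak by MALDI-TOF, and recycle the lighter ones through enzyme and column. Phosphorylating the selected protein afterward takes just five hours, and I expect nearly the usual phosphate count. The other tube can serve as my sugar-free comparison.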